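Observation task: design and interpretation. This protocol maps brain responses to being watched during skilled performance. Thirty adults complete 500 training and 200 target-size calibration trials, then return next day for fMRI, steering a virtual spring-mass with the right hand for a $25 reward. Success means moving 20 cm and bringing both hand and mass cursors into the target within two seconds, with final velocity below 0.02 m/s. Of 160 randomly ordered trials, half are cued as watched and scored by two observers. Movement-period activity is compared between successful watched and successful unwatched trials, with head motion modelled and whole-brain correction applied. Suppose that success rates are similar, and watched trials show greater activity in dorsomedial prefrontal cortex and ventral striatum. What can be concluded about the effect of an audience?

Picture the session from the participant's side. They arrive well practised, with a target fitted to their ability, and lie in the scanner knowing money is at stake. A cue tells them whether two people will judge the next attempt, they steer for up to two seconds, and then they wait for another trial. The question is whether they still feel more watched on the cued trials while they move.

They may feel somewhat observed throughout, carry self-consciousness into the next trial, or stop caring as the session goes on. With random ordering, however, these effects would mainly shrink the contrast. They could explain a null result, but would hardly create the difference you describe.

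They might also move differently when judged, and keeping only successes could select different kinds of attempt. Similar success rates make strong selection unlikely, and success confines both conditions to the same distance, deadline and final speed. Paths and force can still vary, but a difference large enough to drive the result should be evident in the movement records and would probably involve motor cortex and cerebellum. It is a poor explanation for this prefrontal and striatal pattern, particularly with head motion modelled.

Finally, they begin responding to the audience at the cue and may sense success before the movement ends. The slow BOLD signal can blend these moments. Since both conditions end in success with the same money at stake, this affects the precise timing you can claim, while the difference still belongs to being watched.

You can conclude that cued observation and evaluation increase dorsomedial prefrontal and ventral striatal activity around successful skilled movements, without a detectable change in success rate. That is consistent with thinking about the observers and placing extra value on success, although the activations alone don't establish those mental processes or show that an audience improves performance.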